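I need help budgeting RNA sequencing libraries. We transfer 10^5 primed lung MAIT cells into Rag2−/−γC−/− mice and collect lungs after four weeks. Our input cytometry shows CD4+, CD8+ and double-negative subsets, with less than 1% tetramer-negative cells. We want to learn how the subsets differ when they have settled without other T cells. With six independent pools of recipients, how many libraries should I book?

Book eighteen, covering three subsets from each pool, and add a cleanup to the mouse schedule. Otherwise, the few conventional T cells in your input can expand enough to undermine your claim that the MAIT cells settled alone.

Give every recipient 0.1 mg anti-CD4 together with 0.1 mg anti-CD8 by intraperitoneal injection two days after transfer. Repeat once on day 6.

You might expect this to leave only double-negative cells and cut the order to six libraries. That would discard a comparison you can still make. After this short course, conventional T cells fall below detection, while the established MAIT population has much the same frequency and subset balance as it otherwise would.

That preservation rests on limited descriptive evidence, which does not establish unchanged gene expression. Before paying, take a few treated and untreated recipients to week four. Confirm that treatment removes tetramer-negative T cells, and use absolute yields of the rarest subset to set pool size. If a coreceptor stain disappears, rule out masking by leftover antibody before cancelling its libraries.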